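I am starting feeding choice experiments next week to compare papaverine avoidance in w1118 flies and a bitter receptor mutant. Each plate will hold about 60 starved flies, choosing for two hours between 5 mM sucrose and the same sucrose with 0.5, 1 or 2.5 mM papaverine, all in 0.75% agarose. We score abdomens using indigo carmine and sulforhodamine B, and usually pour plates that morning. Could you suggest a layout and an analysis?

Put sulforhodamine B in the papaverine food and indigo carmine in the plain sucrose on every test plate, and do not swap them. Papaverine can reduce the visibility of indigo carmine over time. If the two share a food, flies eating only that food may look empty, and flies eating both foods may look red. You would exaggerate avoidance, undercount feeders and perhaps reject good plates. A balanced swap would only halve the error.

1. Prepare the papaverine foods with 0.5 mg/mL sulforhodamine B (red) and the plain food with 0.25 mg/mL indigo carmine (blue). Use this assignment for both genotypes at all doses, alternating the food positions between plates.
2. Run separate plates of red sucrose against blue sucrose for each genotype. A fixed assignment does not cancel dye preference, so show these results beside the test results.
3. Make fly-free samples of each dye with and without 2.5 mM papaverine. Compare them fresh and again after your usual storage time plus two hours.
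4. Feed each dyed food alone and dissect the guts to confirm that you can detect it. Weak color may reflect low intake, so read this alongside the fly-free samples.
5. After each choice test, count red, blue, purple and uncolored flies. Report participation as colored flies divided by all flies, and require at least 50% per plate.
6. For each passing plate, calculate (red − blue)/(red + blue + purple). Negative values mean avoidance. Compare genotypes at each dose, treating plates as replicates.

The evidence for this incompatibility is a qualitative observation under conditions much like yours. Its size, speed and dose dependence are unknown, so steps 3 and 4 are precautions, and you should not assume that your lowest dose is exempt. If any plates are accidentally run with blue papaverine, repeat them, since their counts cannot be corrected afterward.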